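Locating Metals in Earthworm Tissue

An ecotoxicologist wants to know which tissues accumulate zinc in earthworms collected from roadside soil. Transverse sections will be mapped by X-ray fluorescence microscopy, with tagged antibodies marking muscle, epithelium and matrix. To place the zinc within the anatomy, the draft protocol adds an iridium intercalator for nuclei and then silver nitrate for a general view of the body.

The silver step should be removed. On iridium-stained sections, as little as 10 µM silver nitrate can create flakes containing both elements. These corrupt the anatomical view and scatter false nuclei through the iridium map, where they persist even if silver is never displayed.

The antibodies can supply the anatomy. Select well-stained channels that jointly cover the worm, map each one's 0.5th to 99.5th percentile range onto zero to one, clip values outside it, and take their mean. View zinc against this image and the iridium nuclei.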